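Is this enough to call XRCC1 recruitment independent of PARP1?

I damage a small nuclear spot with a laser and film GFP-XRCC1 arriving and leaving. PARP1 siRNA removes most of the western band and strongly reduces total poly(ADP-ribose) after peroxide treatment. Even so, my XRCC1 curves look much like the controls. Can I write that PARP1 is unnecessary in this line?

Not yet. A small spot can draw on the PARP1 left in the whole nucleus, so a pool too small to sustain the peroxide response may still serve your lesion. You need to measure depletion at the spot.

Fix cells before irradiation and at intervals from the earliest possible moment until XRCC1 has left. Stain for endogenous PARP1 and its local product, poly(ADP-ribose). Use identically transfected non-targeting cells to choose the times, and keep antibodies, laser dose and imaging settings the same.

At each time, subtract staining background and divide the knockdown's spot signal by the control's, provided the control is clearly above background. Compare with unirradiated regions to identify recruitment. Include late times, since delayed arrival can look like absence in an early image.

If PARP1 or its product still accumulates, say that XRCC1 recruitment was unchanged at the depletion achieved. Then use a knockout or catalytic inhibitor and repeat the staining. No universal knockdown percentage is known to be sufficient, so claim independence only if XRCC1 behaves normally while local PARP1 function is demonstrably suppressed.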